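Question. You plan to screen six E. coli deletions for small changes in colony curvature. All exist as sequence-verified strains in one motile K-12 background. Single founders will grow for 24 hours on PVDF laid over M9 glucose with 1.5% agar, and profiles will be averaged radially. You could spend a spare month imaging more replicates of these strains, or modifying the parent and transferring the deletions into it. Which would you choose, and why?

Model answer. Stray secondary mutations are the usual reason for rebuilding a collection, but these strains have been verified by sequencing.

The significant feature is that the barrier to movement lies beneath the surface on which the subjects live. A barrier that is bypassed in this way may leave them free to disperse, and irregular dispersal destroys the symmetry on which an average around a centre depends.

Here the membrane lifts the bacteria clear of the agar, and their flagella carry them over it. The resulting colonies are misshapen in differing ways. Extra replicates would estimate the mean more precisely, but it would remain a mean of smeared profiles, and a mutant that differs only in local curvature might be classed as normal.

The month is better spent on the parent, because hard agar leaves E. coli motile on a filter. I would delete fliC to eliminate the flagellar filament, move all six deletions into that strain, and make it the control. That one change gives reproducible, axially symmetric colonies. Removing the phase-variable genes flu and fimA is unnecessary and might change the shapes being measured. Before screening, I would image the old and new parents at 24 hours, confirming that ΔfliC colonies are circular and have the same height profile along every radius.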